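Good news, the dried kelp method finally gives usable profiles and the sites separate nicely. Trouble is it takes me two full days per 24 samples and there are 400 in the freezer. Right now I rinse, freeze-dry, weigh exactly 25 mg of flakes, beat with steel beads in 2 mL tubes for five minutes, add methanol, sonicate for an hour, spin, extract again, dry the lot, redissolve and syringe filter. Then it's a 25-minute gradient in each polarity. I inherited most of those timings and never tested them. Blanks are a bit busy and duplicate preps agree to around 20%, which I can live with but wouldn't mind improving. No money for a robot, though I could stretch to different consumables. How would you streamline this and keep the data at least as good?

I'd switch to one extraction and drop the sonication, drying down and filtering. Freeze-dry in bulk and beat a small scoop dry for two minutes. Weigh 20 to 30 mg of the powder into a clean tube, without beads or scraping, and scale the solvent to the recorded mass. Add cold 80% methanol at 40 µL per mg, shake for ten minutes, spin at 16,000 g for ten and vial the supernatant. If flakes survive, pre-grind in steel, which should also tighten your duplicates.

Syringe filters and milling tubes probably explain the busy blanks. Beads scratch even reinforced plastic and methanol then extracts contaminants, hence the clean tube. The gain may vary, so compare milled blanks with and without the transfer.

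First compare both methods on one pooled batch of flakes, with five preps and full blanks each, aiming for CVs below 15%. Restore the concentration step only if useful peaks vanish.

Then try a 12 to 15 minute gradient, with polarity switching if your instrument is fast enough. Run the 400 in randomised batches of 48 with pooled QCs.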